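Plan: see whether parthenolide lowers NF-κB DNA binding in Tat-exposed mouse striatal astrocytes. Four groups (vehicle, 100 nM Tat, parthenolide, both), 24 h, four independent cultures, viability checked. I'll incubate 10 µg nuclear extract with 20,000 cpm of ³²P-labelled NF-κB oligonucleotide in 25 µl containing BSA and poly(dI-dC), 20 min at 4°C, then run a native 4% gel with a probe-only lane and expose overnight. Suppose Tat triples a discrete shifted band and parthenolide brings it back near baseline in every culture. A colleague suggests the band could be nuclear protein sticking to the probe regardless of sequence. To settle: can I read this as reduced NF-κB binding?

Let's put what is in the tube on the board. At typical labelling, 20,000 cpm is roughly 10 fmol of probe, or 0.15 ng. Beside it we have poly(dI-dC), usually around 1 µg, a several-thousandfold excess. A protein indifferent to sequence will therefore land almost entirely on the unlabelled DNA, whereas NF-κB, with roughly nanomolar or tighter affinity for its site, can still find the probe within 20 minutes.

Could an abundant sticky protein get through anyway? End-binders such as Ku can give discrete bands, and our probe-only lane won't identify them. But to explain this result, that protein would have to triple with Tat and fall with parthenolide in all four cultures at equal protein loading. That is a lot to ask of background binding, and just what we expect of NF-κB with an inhibitor of IKK and p65.

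Does anything run out? Our 10 µg of extract represents a few hundred thousand nuclei, holding perhaps a few to tens of femtomoles of active NF-κB. That is comparable to the probe, so we should look for plenty of free probe at the bottom of the gel. Depleted probe or saturated film would compress the differences, though, so neither would create this reversal.

So yes, we can reasonably read this as parthenolide reducing Tat-induced NF-κB DNA binding. Lanes with 100-fold cold wild-type and mutant oligonucleotide would formally answer our colleague, and we expect only the wild type to remove the band. To name the subunits, we would add a p65 or p50 supershift.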